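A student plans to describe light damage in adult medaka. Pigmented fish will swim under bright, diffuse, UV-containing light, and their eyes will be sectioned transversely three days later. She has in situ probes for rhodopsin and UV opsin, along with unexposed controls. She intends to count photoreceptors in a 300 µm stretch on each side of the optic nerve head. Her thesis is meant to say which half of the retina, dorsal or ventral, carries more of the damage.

**1. Will the planned counts answer her question?**

No. They compare two patches beside the nerve, and those need not represent the halves. In pigmented adult zebrafish, the nerve lies in the ventral half of the section. After diffuse light damage, counts beside it show rod loss only dorsally, yet the central rod lesion reaches roughly three times farther ventrally than dorsally from the midpoint of the retinal arc. The far ventral retina is spared. This reversal is known in zebrafish and cannot be assumed for medaka.

**2. What should she measure?**

She should trace each section's arc from one margin to the other and mark the point at half its length. She then marks the lesion borders separately for rods and UV cones, since subtypes differ in pattern. Graded rod loss needs a fixed threshold, and a reduction of at least 50% in rhodopsin signal serves. For each side she calculates:

Extent (%) = 100 × lesion length on that side of the midpoint ÷ half the arc length.

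This tells her how far the damage spreads, which is different from the fraction of cells killed. To learn whether the divider matters in medaka, she can mark the rod borders once on sections containing the nerve, divide first at the nerve and then at the midpoint, and see whether the worse side changes.

**3. Why do the zebrafish readings disagree, and must she settle that first?**

The likely explanation is that most of the narrow band sits between the nerve and the midpoint, where tissue is dorsal to one landmark and ventral to the other. Window placement and the difference between counting cells and measuring lengths may contribute too. Her choice does not depend on the explanation, because a statement about halves requires two equal parts in any case. She should base the thesis comparison on extents measured from the arc midpoint.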